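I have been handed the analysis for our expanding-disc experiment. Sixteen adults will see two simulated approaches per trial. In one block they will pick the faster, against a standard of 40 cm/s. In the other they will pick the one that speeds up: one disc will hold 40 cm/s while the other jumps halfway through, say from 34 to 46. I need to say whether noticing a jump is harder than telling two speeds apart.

First I must score each jump as final speed minus standard, so 34 to 46 counts as 6. Calling it 12 would make equally sensitive viewers look about 1.4 to 2 times worse. Whole jumps go in a second analysis.

I'll divide this threshold by the pick-the-faster threshold, both at 75% correct, and get a confidence interval. A match means equal sensitivity only if people compare first or last speeds, as they likely will here. If the interval covers 1, I'll report no evidence of extra difficulty. If it lies wholly above, I'll call jumps harder.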